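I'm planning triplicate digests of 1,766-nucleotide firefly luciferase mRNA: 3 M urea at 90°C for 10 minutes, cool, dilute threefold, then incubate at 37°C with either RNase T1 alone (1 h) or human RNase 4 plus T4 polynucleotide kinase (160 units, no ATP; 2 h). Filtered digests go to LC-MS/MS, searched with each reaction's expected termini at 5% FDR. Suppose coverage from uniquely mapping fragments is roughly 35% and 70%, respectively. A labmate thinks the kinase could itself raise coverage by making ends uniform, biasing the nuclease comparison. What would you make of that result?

Let's first see what cutting frequency alone predicts. T1 cuts after G, roughly every four nucleotides, giving about 440 mostly short fragments. RNase 4 cuts mainly after U before A or G, roughly every eight, giving about 220. If we need around eight nucleotides for a confident, unique assignment, a rough random-sequence calculation puts 37% of the transcript in usable T1 fragments and 74% in usable RNase 4 fragments. The cutoff is approximate, but length alone readily produces a gap like yours.

Now we add the kinase. Without ATP it does not phosphorylate 5′ ends, but it still removes 3′ phosphates and 2′,3′-cyclic phosphates. RNase 4 leaves a mixture of those, so merging them could raise a fragment's signal roughly twofold. Your labmate's mechanism is real, and it may rescue some weak identifications.

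However, coverage counts each position once, however strong its signal. For end chemistry to explain the gap, T1 would have to be losing about half its attainable coverage through split signals. A thorough T1 digest already gives mainly 3′ phosphates, and we search for its expected ends. Tidying those ends cannot make a repeated trimer map uniquely.

We should therefore accept that RNase 4 with kinase gives about twice the unique coverage of T1 on this mRNA, chiefly because its fragments are longer. Name the kinase as part of that workflow. A T1-plus-kinase digest would measure its contribution, but we would expect coverage to stay near 35%.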